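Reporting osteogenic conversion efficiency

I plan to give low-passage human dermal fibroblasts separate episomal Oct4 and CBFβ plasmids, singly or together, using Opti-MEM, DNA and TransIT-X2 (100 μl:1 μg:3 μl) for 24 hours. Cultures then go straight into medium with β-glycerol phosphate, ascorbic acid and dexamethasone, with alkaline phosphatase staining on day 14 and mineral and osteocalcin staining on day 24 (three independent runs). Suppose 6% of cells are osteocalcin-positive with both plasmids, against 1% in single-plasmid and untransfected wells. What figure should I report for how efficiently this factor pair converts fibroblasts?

Let's start with the subtraction: 6% minus 1% leaves five percentage points associated with the pair. Our denominator is every cell present on day 24, but the pair can only act directly in cells that received both plasmids.

So what does the transfection step give us? Primary dermal fibroblasts take up chemical complexes inefficiently, and we have no selection, sorting or delivery measurement. Plasmids mixed together tend to travel together, so we needn't multiply two independent probabilities. Even so, a rough expectation is that 10 to 40% of cells express both. For 5% to describe the factors' efficiency, delivery would need to be nearly complete. At 40% delivery we would infer about 12% conversion among recipients, and at 10% about 50%. That changes the answer severalfold.

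The complexes also stress the cells they enter. Over 24 days, untransfected neighbours may outgrow the recipients, particularly if differentiating cells slow their division. A single extra doubling would nearly halve the positive fraction, so even dividing by initial delivery gives only an estimate.

Then we have the medium. β-Glycerol phosphate can deposit mineral without true osteoblasts, and mineral binds osteocalcin, which could inflate staining. But our controls share that medium and reach only 1%, so this is unlikely to explain the excess if we score intracellular signal.

We should report 6% osteocalcin-positive cells against a 1% background, a net yield of about five percentage points for this transfection protocol. We shouldn't call that the pair's conversion efficiency, which is probably several times higher and cannot be determined from these data. To get it, we put a different reporter on each plasmid, sort double-positive cells at about 48 hours, and score their cultures on day 24 alongside similarly sorted reporter-only controls, tracking cell numbers as we go.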